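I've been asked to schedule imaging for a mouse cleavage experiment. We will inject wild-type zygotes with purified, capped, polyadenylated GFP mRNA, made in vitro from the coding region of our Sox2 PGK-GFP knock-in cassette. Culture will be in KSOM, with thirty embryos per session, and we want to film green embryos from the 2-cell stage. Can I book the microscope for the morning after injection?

A reporter associated with a late gene makes me pause over an early booking. Cassettes inserted in a developmental gene can adopt its timing, probably through neighbouring enhancers or chromatin. A paternal PGK reporter shows at around eight cells in Pou5f1, but only in blastocysts in Sox2, so with our knock-in mice I would schedule from the host's zygotic onset.

That influence needs DNA sitting at the locus and waiting to be transcribed. These embryos receive finished message, which they can translate straight away. Where its coding region came from has no bearing on when it glows.

Injected GFP mRNA normally gives signal within hours. I'll book the next morning, pick the healthy green 2-cell embryos, and start filming as usual.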